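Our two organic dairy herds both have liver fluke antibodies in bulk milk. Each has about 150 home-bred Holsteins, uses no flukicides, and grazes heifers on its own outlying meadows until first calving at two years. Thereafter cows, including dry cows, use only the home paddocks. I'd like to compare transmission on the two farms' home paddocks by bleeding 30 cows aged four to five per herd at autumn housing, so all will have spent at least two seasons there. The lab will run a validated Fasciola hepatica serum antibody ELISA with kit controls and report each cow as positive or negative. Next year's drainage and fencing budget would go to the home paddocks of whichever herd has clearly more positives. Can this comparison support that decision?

I need a difference in positives to reflect infection picked up on the home paddocks. Age, breed and sampling season are matched, and home-bred cows exclude bought-in infection. Thirty per herd will resolve only a gap of roughly 25 to 30 percentage points or more, but the decision calls for a clear gap anyway.

The ELISA is validated to distinguish infected from uninfected cattle. It locates transmission when animals start negative and graze one place, as first-season calves do. These cows first grazed separate outlying meadows, which could differ greatly in fluke risk.

Do two or three years at home erase that history? Cattle lose many flukes within a year, but some can survive two years or longer, and antibodies linger for months after the last have gone. With no flukicide, nothing clears the infection at calving. I therefore can't assume the heifer signal has disappeared, and a positive or negative result scores a few old survivors the same as heavy recent infection.

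A farm with wet heifer meadows and fairly safe home paddocks could thus have more positives and get money for the wrong land. Bulk milk doesn't settle it, since infected heifers bring antibodies into the tank. Egg counts or coproantigen would show current infection, but not where it began.

I need animals known to be negative when they reach the home paddocks. Incoming heifers could serve, but there may be few negatives if the meadows are badly affected. Youngstock that have never grazed avoid that problem.

I wouldn't allocate the budget on the cow comparison. I'd graze comparable groups of previously housed youngstock, confirmed seronegative at turnout, across each farm's home paddocks for the same season, retest about a month after housing, and let seroconversion guide the spending, even though that delays the work.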